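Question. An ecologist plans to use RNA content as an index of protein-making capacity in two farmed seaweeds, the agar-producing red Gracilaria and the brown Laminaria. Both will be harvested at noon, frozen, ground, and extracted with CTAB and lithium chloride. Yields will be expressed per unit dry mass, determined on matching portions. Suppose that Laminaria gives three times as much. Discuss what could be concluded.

Model answer. Differing water content might seem the main difficulty, but the use of dry mass removes it. The weakness is that one multistep purification is assumed to recover the same fraction from chemically different materials. Extensive cleanup can improve recovery where interfering substances abound, yet elsewhere mostly offers a delicate analyte opportunities to be lost. An identical procedure can thus create a difference.

Both seaweeds are rich in polysaccharide, but CTAB chiefly benefits browns, probably because it copes with their phenolics and alginate. In agar producers it recovers RNA poorly, probably through prolonged handling and precipitation. Gracilaria will be underestimated, and could wrongly be assigned the lower capacity.

No biological ranking follows. Quick guanidine lysis and a silica column obtain about four or more times as much RNA from agar producers, generally of better integrity, which is enough to erase or reverse a threefold gap. As this is known from few species, the ecologist should extract each powder in triplicate by both chemistries. She should expect to keep CTAB for Laminaria and adopt the column for Gracilaria, and should report even those yields as lower bounds on content.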